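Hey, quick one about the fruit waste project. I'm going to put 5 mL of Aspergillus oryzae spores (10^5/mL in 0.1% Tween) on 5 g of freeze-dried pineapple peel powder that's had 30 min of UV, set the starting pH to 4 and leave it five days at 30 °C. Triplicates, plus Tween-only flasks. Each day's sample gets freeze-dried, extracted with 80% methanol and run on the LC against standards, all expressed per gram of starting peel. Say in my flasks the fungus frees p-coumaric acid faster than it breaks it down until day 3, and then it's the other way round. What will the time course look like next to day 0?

Your extraction mainly sees free p-coumaric acid, since 80% methanol leaves the material esterified to cell walls behind. Each time point therefore reflects what was free at the start, plus what has been released, minus what has been broken down. That pool grows for as long as release outpaces breakdown.

One thing that could distort the curve is the fungus consuming the peel's sugars, which would concentrate everything left in the dried sample. Expressing results per gram of starting peel takes care of that, provided you scale any subsample to the whole flask's dry mass. Another is that UV won't fully sterilise a powder, so resident microbes or surviving peel enzymes could contribute. They would have to rival the fungus to shift the peak, which seems unlikely once your roughly 500,000 spores have grown out, and the Tween-only flasks will show any substantial background change.

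So expect a hump, with free p-coumaric acid rising above day 0, peaking around day 3 and falling through days 4 and 5. The first day may be nearly flat while the spores germinate, and the Tween-only flasks should stay comparatively level. Day 5 will be below the peak, but your assumption doesn't fix whether it ends above or below day 0. It stays above if the net loss over the last two days is smaller than the net gain over the first three, and drops below if that loss is larger. For the highest yield, harvest at about day 3.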